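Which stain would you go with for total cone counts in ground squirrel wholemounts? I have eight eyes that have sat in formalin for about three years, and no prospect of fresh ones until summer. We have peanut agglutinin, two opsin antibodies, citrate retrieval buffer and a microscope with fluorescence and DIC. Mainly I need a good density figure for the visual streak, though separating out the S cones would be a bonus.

I'd use unstained DIC for the total, since it doesn't depend on anything still binding after three years in formalin. Ground squirrel photoreceptors are roughly 85 to 90% cones, and more in the streak, so rods add little error there.

Rinse overnight in PBS, ease off the pigment epithelium, and mount photoreceptors up in 50 to 80% glycerol with spacers. Focus on the inner segments at 60x or 100x and count about 100 cells per field, stepping every 0.25 mm across the streak to catch the peak. Expect several tens of thousands per square millimetre. If you can't distinguish rods, report the figure as total photoreceptors.

Try the stains on pieces of one eye before committing the rest.

- Peanut agglutinin is the best check on cone identity, because its sugar target often tolerates long fixation. Try 10 to 20 µg/ml for two days at 4°C and compare with DIC in the same fields.
- For S cones, try citrate at pH 6 and 80°C for 30 minutes, then S opsin antibody for three days with 0.5% Triton. Use a far-red secondary if possible to reduce interference from autofluorescence. Around 5 to 10% of cones should label.

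Take your density images before retrieval, since heating can change the tissue's area.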